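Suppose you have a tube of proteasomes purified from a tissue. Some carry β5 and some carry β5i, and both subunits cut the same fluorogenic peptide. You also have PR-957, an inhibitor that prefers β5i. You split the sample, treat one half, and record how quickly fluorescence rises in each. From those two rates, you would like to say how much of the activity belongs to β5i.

Your answer depends on how you chose the dose. Use just enough to silence immunoproteasome, and the β1–β2–β5i intermediate, which needs more, keeps working. You will call its leftover activity standard proteasome and underestimate β5i. So calibrate on the hardest β5i subtype to inhibit. Titrate purified β1–β2–β5i beside standard proteasome, and choose the concentration that stops the first while sparing the second. The fraction of your sample's activity lost there estimates the β5i share. The evidence is limited to engineered human cells, so check the shift against an immunoproteasome curve yourself.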